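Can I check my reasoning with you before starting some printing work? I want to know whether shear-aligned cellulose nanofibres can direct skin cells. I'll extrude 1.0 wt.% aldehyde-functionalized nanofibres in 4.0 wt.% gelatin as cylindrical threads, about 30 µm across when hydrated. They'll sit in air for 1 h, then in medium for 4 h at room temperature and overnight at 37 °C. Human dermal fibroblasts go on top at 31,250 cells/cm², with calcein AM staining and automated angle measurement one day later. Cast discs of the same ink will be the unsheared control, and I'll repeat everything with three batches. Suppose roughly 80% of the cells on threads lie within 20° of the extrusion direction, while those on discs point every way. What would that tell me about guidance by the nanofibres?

The comparison changes two things together: the threads are sheared, and they are narrow cylinders, whereas the discs are unsheared and flat. The question is whether shape alone could produce the alignment.

A thread 30 µm across has a radius of 15 µm and an upper surface only about 47 µm wide, measured around the curve. A spread dermal fibroblast is often roughly 50 to 150 µm long. It can extend freely along the thread, but extending across it means bending its stress fibres around a tight curve. Fibroblasts align strongly on cylinders and strips of this size without any oriented nanostructure. Viewing from above also foreshortens the transverse direction, pushing measured angles further towards the axis.

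Random orientation would place about 22% of cells within 20° of the axis. Geometry would have to raise that to 80%, which is entirely plausible at this diameter. Flat discs cannot reveal this effect, and all three batches would reproduce it.

The result would therefore show that the printed threads orient fibroblasts, but would not establish any guidance by the nanofibres. Similar alignment would probably occur on threads containing randomly oriented fibres. The cleanest test is to compare flat printed sheets, much wider than a cell, with equally smooth cast sheets, scoring cells away from the edges and confirming fibre orientation by polarized light microscopy. If threads are essential, the control should be moulded threads of the same diameter and ink with verified random fibres, although shape may leave little room to detect additional alignment.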